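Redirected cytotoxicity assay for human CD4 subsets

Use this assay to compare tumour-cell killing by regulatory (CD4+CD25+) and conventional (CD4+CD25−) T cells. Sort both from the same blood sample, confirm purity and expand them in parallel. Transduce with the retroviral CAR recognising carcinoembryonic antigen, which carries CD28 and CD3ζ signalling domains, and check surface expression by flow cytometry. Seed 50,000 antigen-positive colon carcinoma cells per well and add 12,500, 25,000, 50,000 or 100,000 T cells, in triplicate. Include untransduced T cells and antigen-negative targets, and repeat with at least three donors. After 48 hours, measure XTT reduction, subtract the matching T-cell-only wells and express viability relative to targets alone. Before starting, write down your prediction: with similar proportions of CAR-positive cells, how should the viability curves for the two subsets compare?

Let's draw viability against T-cell number and ask what each subset can do once the CAR binds. The receptor supplies recognition and activation, but the cell has to supply the killing machinery. Expanded conventional CD4 cells can use granzymes, perforin and death ligands, and 48 hours gives them time to work. Regulatory cells can be cytotoxic in some settings, but their programme is mainly suppressive, with little inflammatory cytokine output.

Could the regulatory cells look harmless simply because we stimulate them too weakly? They would have to stay largely below their activation threshold despite similar CAR expression and plenty of antigen. That is unlikely, because CD3ζ plus CD28 provides the very signals that activate them, and we go up to two T cells per target. Their poor proliferation in culture doesn't mean they fail to signal. Antigen-dependent induction of CD137 or IL-10 would confirm engagement if we wanted direct evidence.

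We should also consider that T cells reduce XTT, and that activated ones may reduce more than those in our T-cell-only wells. This would inflate apparent viability, especially at the top dose. However, carcinoma cells generally give much more signal per cell, so we would expect a raised floor on the killing curve, with the difference between subsets still visible.

Finally, CD25 sorting can carry along activated conventional cells that then expand. They would need to become a sizeable fraction to make the curves converge. With a clean sort, a slight dip at the highest dose is more likely, and FOXP3 staining after expansion would help explain it.

Our prediction is that viability falls clearly with increasing numbers of conventional CAR T cells, while the regulatory curve stays much higher, near the untransduced control. Antigen-negative targets should be largely spared by both. We can run the assay as planned.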